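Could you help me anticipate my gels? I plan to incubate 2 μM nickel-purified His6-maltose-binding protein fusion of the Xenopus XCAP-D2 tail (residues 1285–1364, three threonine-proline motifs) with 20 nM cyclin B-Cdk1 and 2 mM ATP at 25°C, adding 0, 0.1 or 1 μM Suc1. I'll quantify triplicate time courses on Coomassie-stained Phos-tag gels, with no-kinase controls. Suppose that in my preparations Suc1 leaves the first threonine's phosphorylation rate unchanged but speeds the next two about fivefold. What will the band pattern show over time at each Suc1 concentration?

The detail that stands out is that 0.1 μM Suc1 is only one twentieth of your substrate concentration, which might look too little to matter. However, Suc1 works by binding Cdk1 and giving it a docking pocket for an existing phosphothreonine, so it is reused with the kinase. Your two doses are in 5-fold and 50-fold excess over Cdk1, and both should have an effect. The lower one may not saturate the kinase, depending on affinity.

Phos-tag retards phosphorylated forms, so expect the starting band, at roughly 52 kDa by mass, to give rise to up to three main shifted species. Spacing may be uneven, and forms with the same number of phosphates on different sites can separate. The no-kinase controls should remain unshifted.

Without Suc1, you should see a gradual ladder. The singly phosphorylated form builds up first, then the doubly phosphorylated form, and finally the triply phosphorylated form, with several bands coexisting at middle time points.

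With 1 μM Suc1, the unshifted band should disappear at about the same rate, because the first step is unchanged. Once a molecule has one phosphate, it moves quickly through the next two steps. The intermediate bands will be fainter and peak earlier, and the top band will appear sooner, so middle time points will show mainly bottom and top bands. As a rough illustration, if the three steps were sequential and equally fast without Suc1, the singly phosphorylated form would peak near 37% of the total without it and near 13% with it.

With 0.1 μM Suc1, expect a pattern between these two, approaching the 1 μM pattern if binding is tight.

Given enough time, all three reactions should converge on the top band, so sample densely early on and plot each band as a fraction of its lane total.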